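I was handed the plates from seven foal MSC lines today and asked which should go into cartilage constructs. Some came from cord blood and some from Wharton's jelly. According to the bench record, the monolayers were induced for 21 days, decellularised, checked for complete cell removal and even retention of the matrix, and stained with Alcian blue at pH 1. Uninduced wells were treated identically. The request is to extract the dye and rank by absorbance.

I need to know what is holding the dye. With intact monolayers, I would locate the blue first, because poor cartilage formers can stain strongly inside their cells and rival lines that deposit matrix. These wells had their cells removed before staining, so the dye is bound to extracellular material, which is what I want to count. I will extract as requested, subtract each line's uninduced reading and rank the results, treating differences within replicate scatter as ties. The leaders will then get the usual confirmation in 3D.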